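To count DNA breaks in a cell, microscopists have an enzyme add fluorescent nucleotides to each broken end. Recipes rich in natural nucleotides miss some breaks, probably because the enzyme adds those much faster and leaves entire tails dark.

Microbiologists lose a signal too when testing whether a bacterium can make a distant fungus produce pigment. A thin fungal culture colours clearly, while a dense one hardly responds, possibly because the inducing chemical is divided among too many cells.

In both, a weak readout may mean that a limited resource has had to be shared.

**Exercise**

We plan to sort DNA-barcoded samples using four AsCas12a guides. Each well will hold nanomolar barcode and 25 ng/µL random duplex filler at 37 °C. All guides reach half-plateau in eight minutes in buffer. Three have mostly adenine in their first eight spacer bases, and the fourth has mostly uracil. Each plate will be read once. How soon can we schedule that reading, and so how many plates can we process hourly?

**Solution**

The schedule assumes that a fixed dose of enzyme works as quickly in a crowd as alone. Like the labelling enzyme, Cas12a can be kept busy by the wrong substrate, here sites with a PAM and a matching seed. Like the extra fungal cells, more such sites leave less to go round. An early reading could therefore score a present barcode as absent.

One correction for all four guides is unsafe, even though their expected decoy counts are equal. Purine-rich, low-GC seeds tend to slow only about 1.5-fold, while uracil-rich seeds can slow severalfold. This is an observed trend that the analogies cannot supply.

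Replace the fourth guide, if possible, with one having five or more purines and little GC in those eight bases. Then record triplicate time courses in filler, subtracting no-target controls. Set the reading time, and hence throughput, by when the slowest guide clearly separates from its blank.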